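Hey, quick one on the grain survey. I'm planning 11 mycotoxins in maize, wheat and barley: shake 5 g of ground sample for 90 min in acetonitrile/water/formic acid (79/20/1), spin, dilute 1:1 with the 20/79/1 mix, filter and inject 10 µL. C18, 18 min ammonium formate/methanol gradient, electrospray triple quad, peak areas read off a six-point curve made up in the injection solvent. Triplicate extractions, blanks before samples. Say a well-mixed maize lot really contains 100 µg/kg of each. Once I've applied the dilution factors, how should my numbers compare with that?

Let's follow the toxins from the flour. Acidified aqueous acetonitrile extracts most of them well, although some fumonisin can stay in the pellet and the filter can adsorb a little of the hydrophobic ones. We'd expect roughly 0–20% losses for most, which is fairly modest.

Assuming 20 mL of extractant, we reach the vial at 12.5 ng/mL, but nothing has removed the co-extracted lipids, pigments and sugars. Each injection carries the extractables from about 1.25 mg of maize alongside 125 pg of each toxin. In the electrospray, whatever co-elutes competes for charge and droplet surface, so some toxin never becomes gas-phase ions. Our solvent standards escape that competition. We'd need the effect below about 10–20% to ignore it, and lightly diluted maize extract can easily halve a signal. Triplicates will agree on the biased value, and blanks won't reveal it.

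So we should expect most results below 100 µg/kg, roughly 40–90, with aflatoxins likely among the worst, while some, notably fumonisins, may read near or above 100 through enhancement. No single correction will work. We should add carbon-13 internal standards to extracts and calibrants, or use matrix-matched curves for each cereal, and compare spikes before and after extraction to separate recovery from ionisation effects.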